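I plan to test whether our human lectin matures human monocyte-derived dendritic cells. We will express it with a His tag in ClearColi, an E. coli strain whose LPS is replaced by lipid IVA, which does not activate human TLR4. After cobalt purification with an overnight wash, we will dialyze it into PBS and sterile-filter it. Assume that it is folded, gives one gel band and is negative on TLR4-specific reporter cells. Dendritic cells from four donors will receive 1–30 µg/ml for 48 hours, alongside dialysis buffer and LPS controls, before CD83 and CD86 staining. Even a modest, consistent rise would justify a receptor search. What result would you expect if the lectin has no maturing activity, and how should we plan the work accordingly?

If this lectin does nothing, what else in the tube could raise CD83 and CD86? Ordinary endotoxin is the first candidate, but the strain and the negative TLR4 reporter together make that unlikely. Free imidazole and cobalt should mostly leave during dialysis, and the buffer control covers what remains. Gross misfolding is excluded by assumption.

But changing LPS leaves the rest of the bacterium in place. I know that E. coli makes lipoproteins, and that human monocyte-derived dendritic cells mature in response to them through TLR2. At 30 µg/ml of lectin, a contaminant at one part in a thousand would reach 30 ng/ml, plausibly enough to act. It would be invisible on the gel, pass the filter and leave a TLR4 reporter silent. The overnight wash should reduce it, but greasy material stuck to the lectin could stay until elution.

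Could my design expose that? A contaminant would rise with lectin dose, work in all four donors because they receive the same preparation, and be absent from the dialysis buffer. So an inactive lectin could quite easily give a modest, consistent, dose-dependent rise, exactly what I have agreed to follow up. I cannot know that this batch is contaminated, but I would lean towards expecting some maturation at the upper doses.

I could purify an empty-vector lysate, but that would miss anything carried through by the lectin itself. Boiling is ambiguous because precipitating protein can take contaminants with it. A TLR2 reporter would be informative, although a negative would leave other bacterial products open, and a positive could be read as the lectin binding TLR2. Changing the source separates the explanations more cleanly, since intrinsic activity should follow the protein.

I will therefore treat the ClearColi experiment as a pilot and, if it is positive, compare it on the same donors' cells with lectin made in mammalian cells, confirming that both bind sugar comparably. The receptor search goes ahead only if the protein that has never been inside a bacterium also matures the cells.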